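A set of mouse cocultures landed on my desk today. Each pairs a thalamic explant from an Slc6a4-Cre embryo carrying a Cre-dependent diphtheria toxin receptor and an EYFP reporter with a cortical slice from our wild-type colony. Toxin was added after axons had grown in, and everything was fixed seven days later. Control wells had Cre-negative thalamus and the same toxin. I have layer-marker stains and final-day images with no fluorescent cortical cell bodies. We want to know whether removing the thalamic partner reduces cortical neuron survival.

Counts like these fall for two reasons: a neuron makes the receptor and the toxin kills it, or it suffers when other cells die. To interpret ours, I need to know which cells could make the receptor.

In an intact animal from this cross, I would distrust a blank cortex on the final day. Every cell would carry the conditional allele, and this kind of driver can label layer 6 weakly around birth, with the signal gone a week later. I would then need a reporter map at dosing and daily death stains.

Our cortical slices are wild type, though. They contain neither Cre nor the receptor allele, so there is no earlier recombination for the images to miss. The control wells already account for any nonspecific effect of the toxin.

I can do the ordinary analysis with what I have. I will count each layer blind in strips of equal width, calculate 100 × ablated count / control count, and summarize across independent preparations. Any reliable deficit can be reported as a consequence of ablating the thalamic cells.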